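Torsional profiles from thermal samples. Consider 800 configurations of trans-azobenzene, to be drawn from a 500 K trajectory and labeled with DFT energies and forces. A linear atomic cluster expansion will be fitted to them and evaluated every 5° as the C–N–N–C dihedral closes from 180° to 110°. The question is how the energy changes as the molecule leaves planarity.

Subtracting the mean energy seems harmless here, since no bond breaks, and it slightly lowers test error. Past the sampled angles, however, the resulting potential predicts an unphysical energy drop.

Instead, calculate isolated C, H and N atoms with the training settings and fix the one-body terms to their energies. Fit forces jointly with E_total − 12E0(C) − 10E0(H) − 2E0(N), without centering. The profile then stays sensible much further, though somewhat above DFT. Why this helps a torsion is still an open question. Accept the small loss in test accuracy and use this fit for the qualitative profile.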